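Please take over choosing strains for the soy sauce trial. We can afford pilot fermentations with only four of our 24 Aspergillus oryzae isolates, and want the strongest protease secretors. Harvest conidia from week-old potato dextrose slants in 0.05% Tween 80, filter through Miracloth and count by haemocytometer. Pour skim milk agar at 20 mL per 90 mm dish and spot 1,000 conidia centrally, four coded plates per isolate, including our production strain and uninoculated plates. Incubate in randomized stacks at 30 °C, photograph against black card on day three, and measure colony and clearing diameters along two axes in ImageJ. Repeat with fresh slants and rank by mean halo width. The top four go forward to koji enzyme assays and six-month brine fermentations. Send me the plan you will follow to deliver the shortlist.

The shortlist depends on how faithfully secreted protease becomes a visible ring. At the start, filtering and counting conidia of equal age should give comparable inocula, and the trace of Tween is common to all strains. Fixed agar volume standardizes both the casein load and the depth through which enzyme spreads. Acid production can alter milk opacity, but with little readily used sugar present, it is unlikely to dominate.

The difficulty comes after secretion. Protease diffuses outward while the colony grows over the ground it has cleared, so halo width records only how far digestion has outrun the hyphae. Everything digested beneath the colony drops out of the score. Aspergillus oryzae advances by roughly several millimetres a day, comparable to the distance a protein diffuses in that time. As an illustration, a 44 mm colony within a 48 mm clearing scores 2 mm, whereas a 20 mm colony within a 32 mm clearing scores 6 mm despite clearing less than half the area. Slow growers could therefore displace vigorous secretors, and fresh slants would reproduce the error. A diameter ratio has the same bias, while total clearing may largely measure growth.

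The later koji assays would expose poor finalists, but could not recover good strains among the twenty already rejected. Growth on soybean and wheat also induces proteases differently from milk agar. Since the costly stage is the pilot fermentation, small flask cultures of every isolate should be affordable.

The risk of a misleading halo ranking seems high enough to justify one change, which is to move the koji assay ahead of selection. All 24 isolates and the production strain will be inoculated at equal conidia per gram onto steamed soybean and roasted wheat, grown at 30 °C for about 48 hours, extracted identically and assayed on casein near neutral pH. After repetition from fresh slants, the four with the highest mean activity per gram of starting dry substrate will go forward to brine fermentation.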